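After liver-directed gene correction of a peroxisome biogenesis defect in mice, the diagnostic marker C26:0-lysophosphatidylcholine (C26:0-LPC) stays at untreated levels for months, in plasma and even in the liver itself. Meanwhile, total liver C26:0, fat staining and gene expression return to near normal. Expecting every lipid that contains C26:0 to fall together therefore misleads, because C26:0-LPC makes a recovering liver look untreated.

**How can the two measurements disagree?**

Total C26:0 sums this very-long-chain fatty acid across free and esterified forms, so it can fall while one form stays high. Why C26:0-LPC persists is unknown. One untested explanation is that its sources and turnover differ from those of the total pool. A rival is that corrected hepatocytes clear it normally, while unedited cells hold the excess in liver and supply it to plasma.

**How should I judge liver correction?**

Combine the fraction of alleles corrected with histology and the responsive lipids, especially total liver C26:0 and phytanic acid. These reveal recovery that C26:0-LPC misses, although they have not been compared as predictors of long-term health. Do not substitute plasma total C26:0 for the liver measurement, because it falls only mildly.

**How do I check for the mismatch?**

Before relying on C26:0-LPC in another model or therapy, measure it alongside those readouts in the same animals. Include age-matched vehicle-treated mutants and wild types on the same diet. If it stays high while the others recover, report it and judge liver rescue by the others. If it falls with them, keep it as a response marker. If nothing recovers, the check is inconclusive, so investigate delivery, editing and timing. This check detects the mismatch without identifying its cause.

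**How far does this hold?**

The effect is established through about four months in Pex1-G844D mice given an AAV9 base editor as newborns. It holds across a tenfold range of doses that all eventually correct roughly half of liver alleles. That does not show that the elevation is permanent, harmless or the same in patients.

**When is the usual approach right?**

C26:0-LPC remains useful for detecting untreated disease. As expected, phytanic and pristanic acids normalize in liver and plasma, as do C27 bile acid intermediates in liver.

**What should I plan for?**

In similarly treated mice, expect near-normal total liver C26:0 by four months and roughly no reduction in liver or plasma C26:0-LPC. Judge liver rescue by the responsive markers, and do not declare failure or raise the dose on C26:0-LPC alone.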